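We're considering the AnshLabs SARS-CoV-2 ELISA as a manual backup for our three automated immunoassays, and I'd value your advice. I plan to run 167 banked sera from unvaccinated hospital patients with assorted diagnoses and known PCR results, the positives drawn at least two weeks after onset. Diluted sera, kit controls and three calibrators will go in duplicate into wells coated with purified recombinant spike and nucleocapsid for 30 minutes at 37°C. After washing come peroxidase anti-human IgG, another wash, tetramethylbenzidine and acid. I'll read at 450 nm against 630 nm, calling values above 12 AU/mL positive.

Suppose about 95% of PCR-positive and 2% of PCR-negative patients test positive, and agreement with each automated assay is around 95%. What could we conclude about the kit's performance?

If this evaluation misled you despite good calibrators and kit controls, the likeliest blind spot would be the patient sera themselves. The conjugate detects any retained IgG, so antibodies to other infections, rheumatoid factor or antinuclear antibodies could conceivably pass as specific signal. However, influenza, RSV, hepatitis viruses, HIV and Haemophilus have no close counterparts to these antigens, and purified recombinant proteins offer autoantibodies little to bind. More decisively, your PCR-negative hospital patients test for this directly. Interference common enough to undermine the kit would push their positivity well above 2%. That represents only a couple of sera, which could also reflect earlier or PCR-missed infection, and it cannot explain 95% positivity in cases.

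Agreement could also flatter the kit if all four assays shared an error. But PCR provides an independent reference, vaccination is excluded, and sampling after two weeks gives most patients time to make IgG. A few late or weak responders would readily account for the missed cases.

You could reasonably conclude that the kit performs well, with about 95% sensitivity from two weeks after onset and 98% specificity at 12 AU/mL, and that it agrees closely enough with your automated assays to serve as a qualitative backup. With a fairly even split of the 167 sera, the confidence intervals would be roughly 88 to 98% and 92 to 99.5%, respectively. The conclusion covers positive and negative calls in patients like these, without implying that numerical values are interchangeable between platforms.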